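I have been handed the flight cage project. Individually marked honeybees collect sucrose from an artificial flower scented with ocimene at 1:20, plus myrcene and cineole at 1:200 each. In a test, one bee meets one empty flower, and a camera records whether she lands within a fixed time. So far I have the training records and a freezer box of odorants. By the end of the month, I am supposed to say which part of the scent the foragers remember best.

My first thought is to offer each odorant at its strength in the mixture. But landing is all or nothing. A faint memory may be enough to bring a bee down on a strongly scented flower, and she would score the same as one with an excellent memory. Putting everything at 1:200 would not necessarily help. I need all three at about a tenth of the lowest training concentration, so 1:2000 is the level I care about. I will make up 1:2000, 1:200 and 1:20 of each.

Can they even smell that little in moving air? Separate foragers must first learn and discriminate each odorant at 1:2000. The tenfold figure also rests on slim evidence from harnessed bees, so I will pilot it with our flowers and solvent. If everything draws landings like the mixture, I go lower. If nothing does, I try a level between 1:2000 and 1:200.

Then I need at least 30 bees per mixture. I will start with three rewarded visits about ten minutes apart, plus one the following morning. Unrewarded tests will run from faintest to strongest, with odorants shuffled within each level. A rewarded mixture visit between tests should limit extinction. Harnessed bees get only 0.5–1 second of feeding to keep them hungry, and I must check that so small a sip keeps mine returning. Bees that stop landing on the mixture get excluded and reported.

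That order gives the stronger tests more training behind them. If I need to separate those effects, each dilution gets its own bees.

Ocimene might also win just by being ocimene, so I will add groups with each other odorant dominant, and an equal-ratio group.

For analysis, I will run Cochran's Q and then nine McNemar comparisons against the mixture at 0.05/9, or 0.0056. I will show the landing proportions, avoid calling nonsignificant results equal, and claim a ranking for this scent only.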